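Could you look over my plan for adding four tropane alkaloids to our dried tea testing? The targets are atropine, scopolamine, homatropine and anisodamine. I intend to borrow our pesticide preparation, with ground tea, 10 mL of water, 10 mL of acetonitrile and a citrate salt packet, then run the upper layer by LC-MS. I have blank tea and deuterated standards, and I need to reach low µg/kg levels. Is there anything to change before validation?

Yes, make acetonitrile alone your starting extractant. Wetting the tea can markedly reduce these signals. The neutral fraction of a base is 1/(1 + 10^(pKa − pH)), so at pH 5.5 even scopolamine, with a pKa near 7.6, is under 1% neutral. The charged alkaloids probably remain in your lower, aqueous layer.

1. Add the deuterated standards and 20 mL of acetonitrile to 2.5 g of dry tea.
2. Vortex for one minute and shake for 30 minutes.
3. Add 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate (4:1:1:0.5). Vortex, then spin at 3,600 × g for five minutes.
4. Clean 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate, and spin again.
5. Dry 5 mL under nitrogen at 40 °C, dissolve in 250 µL of methanol and filter.

Support for this is thin and comes from spiked tea. Before validating, compare wet and dry preparations at equal acetonitrile volumes, using raw areas because corrected recoveries hide losses. Hydrate only if that comparison supports it. Also check naturally contaminated tea against acidified aqueous methanol extraction.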